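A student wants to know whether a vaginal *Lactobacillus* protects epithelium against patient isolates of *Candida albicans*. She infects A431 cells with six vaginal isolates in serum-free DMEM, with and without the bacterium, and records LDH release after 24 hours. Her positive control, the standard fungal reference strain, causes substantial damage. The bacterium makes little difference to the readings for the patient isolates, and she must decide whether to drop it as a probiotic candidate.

The clinical isolates were tested in serum-free DMEM, where most filament poorly.

**1. Why might protection be invisible?** Damage requires hyphae, so there may have been no injury to prevent.

**2. Doesn't the positive control validate the experiment?** No. The reference strain filaments exceptionally well and causes damage where patient isolates often cannot.

**3. What should she do before deciding?** She should infect for 24 hours in serum-free, phenol red-free RPMI-1640, using one yeast per 100 epithelial cells. Once the isolates alone show hyphae and reliably raise LDH above background, she can retest protection.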